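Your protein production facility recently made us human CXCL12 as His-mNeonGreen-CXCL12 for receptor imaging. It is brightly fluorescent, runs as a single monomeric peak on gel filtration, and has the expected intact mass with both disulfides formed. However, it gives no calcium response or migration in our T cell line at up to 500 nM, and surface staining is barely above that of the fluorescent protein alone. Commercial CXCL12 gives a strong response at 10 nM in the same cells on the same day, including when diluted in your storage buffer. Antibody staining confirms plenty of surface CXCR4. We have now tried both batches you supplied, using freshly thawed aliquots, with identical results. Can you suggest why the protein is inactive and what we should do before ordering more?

The likeliest cause is the position of the tag. CXCL12 needs its free native N-terminus to insert into CXCR4, so putting His-mNeonGreen there blocks activation and greatly weakens binding, even with correct folding. Your controls rule out the cells and buffer, and another batch of this construct would almost certainly fail too.

- I would redesign it as CXCL12-mNeonGreen-His with a flexible linker of 10 to 15 residues. Secrete it from mammalian cells using its own signal peptide, or cleave an N-terminal SUMO tag after bacterial expression, so that it starts exactly at Lys1.
- If that fusion is weak, attach a small dye at the C-terminus using sortase, or buy C-terminally labeled CXCL12, which is quicker for a few experiments.

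Before reordering, check for a protease site in the current linker. Activity after cleavage would confirm the diagnosis, although leftover residues could keep it inactive. If a native N-terminus does not restore activity, suspect mispaired disulfides, which intact mass cannot distinguish, and request disulfide mapping before refolding.

Test a small pilot batch first. Confirm the N-terminus by mass spectrometry, since clipping just two residues inactivates it, and compare calcium responses with commercial CXCL12 from 0.1 to 300 nM. Stain at 4 °C to limit internalization, using AMD3100 competition to distinguish CXCR4 from glycosaminoglycan binding.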